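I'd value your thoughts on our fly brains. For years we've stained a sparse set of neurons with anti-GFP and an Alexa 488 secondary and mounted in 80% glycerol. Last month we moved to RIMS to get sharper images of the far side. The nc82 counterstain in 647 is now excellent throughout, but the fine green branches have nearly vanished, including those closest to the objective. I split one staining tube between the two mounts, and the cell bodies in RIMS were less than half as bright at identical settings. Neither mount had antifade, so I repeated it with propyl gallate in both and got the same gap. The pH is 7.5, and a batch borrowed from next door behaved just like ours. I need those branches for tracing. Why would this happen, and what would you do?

My best bet is that RIMS is quenching the Alexa 488. Standard RIMS is concentrated iohexol (Histodenz), which dims xanthene dyes such as Alexa 488, fluorescein and rhodamine, more so at higher concentrations. Your split tube and dim near-side branches point to the medium, and your other controls argue against bleaching, pH or a bad batch.

I'd keep the anti-GFP and change the secondary to a non-xanthene dye, such as Alexa 555 or Cy3, at your usual dilution. Choose one cross-adsorbed against mouse, and repeat your split-tube comparison before committing valuable brains. For the very finest branches, consider putting GFP in 647, which you know works, and moving nc82 to 555.

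To check the cause, image a RIMS brain, wash it in PBS three times for 20 minutes and then overnight, and remount it in glycerol.

- If brightness returns to your glycerol control level, the label was there all along, and you can rescue your existing brains the same way.
- If it stays dim, antibody may be coming off. Postfix the next batch after staining in 4% PFA for 20 to 30 minutes, then wash and mount.

For a quicker hint, dilute the secondary equally into RIMS and glycerol and compare them in a plate reader, subtracting blanks. A similar gap without tissue confirms an effect on the dye, and you can screen replacements alongside it.

If you need to stay with 488, I'd change the mount.

- Xylene clearing and DPX, following the Janelia FlyLight protocol, gives excellent images through a whole fly brain. It needs postfixation and ethanol dehydration, and shrinks the tissue somewhat.
- Your old glycerol also works if you mount between two coverslips with spacers, image from each side and register the stacks.
- OPTIClear reaches a similar refractive index to RIMS with less iohexol: 32% iohexol, 25% 2,2'-thiodiethanol and 20% N-methylglucamine (all w/v), adjusted to pH 7 to 8 with HCl. It still dims 488 somewhat, so check the finest branches in a spare brain first. Image promptly and store in PBS.

I wouldn't just turn up the 488 laser, since autofluorescence will rise along with the branches.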